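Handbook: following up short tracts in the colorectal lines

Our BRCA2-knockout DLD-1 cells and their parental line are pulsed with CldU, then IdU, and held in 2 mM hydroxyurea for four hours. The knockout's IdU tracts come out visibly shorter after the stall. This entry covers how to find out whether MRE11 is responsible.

Most people would repeat the ordinary spreads with mirin, which is right here.

1. Note the genotype and shortening. Spreads hide degradation when one labelled strand survives, as suspected after RAD52 inhibition, and then need S1 nuclease beforehand. BRCA2-deficient forks lose both strands, so omit digestion.
2. Stall both lines with and without 50 µM mirin, because it inhibits MRE11.
3. Include unstalled cultures to establish starting lengths.
4. Spread directly and measure IdU in dual-labelled fibres, which mark ongoing forks. Restored length with mirin supports MRE11-dependent degradation.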